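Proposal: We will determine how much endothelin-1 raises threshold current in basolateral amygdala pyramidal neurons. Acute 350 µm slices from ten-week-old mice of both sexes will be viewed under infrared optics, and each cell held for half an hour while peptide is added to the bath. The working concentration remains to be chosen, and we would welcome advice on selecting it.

Review: The open decision concerns an exposure that the neurons will share with everything around them. Choosing it by the largest response is risky, because collateral harm also grows with dose and gets counted in that response. Liver fluke workers face this with hydroxyurea. A long, heavy treatment intended to pause stem cells leaves division low days after washout, possibly because the cells are dead.

Here the surrounding tissue contains vessels that still contract. At 1 nM and higher, endothelin-1 narrows them, recordings lose stability, probably from tissue motion, and action potentials are lost. Optimizing for effect would select this condition and inflate your threshold estimate.

Please state that the vascular threshold will determine the dose, and that outright silencing will not count as neuronal signaling. Pilot 50, 100 and 200 pM in fresh slices while imaging a large neighboring vessel. Adopt the highest that preserves its diameter and keeps series resistance within 15% for 30 minutes. The supporting evidence is limited, but expect about 200 pM, with a raised threshold in cells that can still fire.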